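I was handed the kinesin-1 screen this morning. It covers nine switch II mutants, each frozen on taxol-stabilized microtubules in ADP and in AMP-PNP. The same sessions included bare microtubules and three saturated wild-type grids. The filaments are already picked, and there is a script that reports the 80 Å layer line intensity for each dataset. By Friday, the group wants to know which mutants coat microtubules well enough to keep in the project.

Sorting the script's output would be quick, but what would I be sorting? That intensity goes roughly as f² × exp(−4π²σ²/80²), with f the occupancy and σ the root-mean-square axial displacement in ångströms. These mutations could change either. At full occupancy, 15 Å of wobble costs three quarters of the signal, just as losing half the motors would. I could throw out a perfectly good binder.

I need to measure how much motor is there, wherever it sits along the axis.

First, I'll confirm that the controls were imaged like the mutants. Then I'll look through the micrographs for shaggy coats, and remove and tally damaged tubes.

Next comes the part that decides the answer. I'll align and sum segments in real space and look for density beyond the wall, with both controls alongside. I mustn't favour nicely coated segments, since that would inflate coverage. I'll collapse each sum along its axis, compare at matching protofilament number and defocus, and scale to the tubulin wall. Integrating a generous outer band gives M, and then C = (M − M_bare)/(M_saturated − M_bare). Peak height would penalize smeared heads all over again.

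My cutoff will come from the scatter of C across the three saturated grids, with uncertainties from bootstrapping micrographs. The score isn't an established standard, so I need to see it separate my own controls cleanly.

Only then will I sum the power spectra and compare lines with the controls. Dividing by the 40 Å line won't remove the effect of wobble. High C with a strong line gets labelled ordered. High C with a weak line gets labelled disordered and stays, though it may reconstruct badly. Only low C makes a mutant a candidate for dropping.

Very mobile heads could vanish from my averages too. I'll therefore check conflicts and doubtful rejections by co-sedimentation in the matching nucleotide and buffer, including motor spun alone.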